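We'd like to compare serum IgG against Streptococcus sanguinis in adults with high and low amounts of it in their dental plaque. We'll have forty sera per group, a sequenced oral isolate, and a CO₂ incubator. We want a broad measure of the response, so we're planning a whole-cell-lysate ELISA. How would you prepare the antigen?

Start from the fact that you must grow a laboratory stand-in for something your subjects encounter attached to a surface. Bacteria in attached communities often express different proteins from those in suspension. If the stand-in lacks some of them, the corresponding antibodies wash away uncounted.

Plaque is a biofilm, so an ordinary broth harvest might lower your readings and draw the groups together. You could then wrongly report that antibody is unrelated to colonization.

In the related pneumococcus, carriage antibodies react more strongly with biofilm lysate than with mid-log lysate, as long as the strain is a good biofilm former, and broth coating can mask group differences. Altered protein expression is probably responsible. For your species this is only a suspicion, which a paired assay can settle.

Stain washed 24-hour cultures with 0.1% crystal violet to find a medium in which your isolate adheres well, changing isolates if necessary. Grow static dishes in it, rinse twice with PBS, and collect the attached cells. Harvest mid-log cells from the same medium. Disrupt both identically by bead beating, since this species doesn't dissolve in bile salts as pneumococci do. Match protein by BCA and a stained gel, and try 2 µg/mL for each coating. Titrate every serum on both. If the concern applies, biofilm wells should give more background-corrected signal. Examine the group comparison on each coating before reporting no association.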